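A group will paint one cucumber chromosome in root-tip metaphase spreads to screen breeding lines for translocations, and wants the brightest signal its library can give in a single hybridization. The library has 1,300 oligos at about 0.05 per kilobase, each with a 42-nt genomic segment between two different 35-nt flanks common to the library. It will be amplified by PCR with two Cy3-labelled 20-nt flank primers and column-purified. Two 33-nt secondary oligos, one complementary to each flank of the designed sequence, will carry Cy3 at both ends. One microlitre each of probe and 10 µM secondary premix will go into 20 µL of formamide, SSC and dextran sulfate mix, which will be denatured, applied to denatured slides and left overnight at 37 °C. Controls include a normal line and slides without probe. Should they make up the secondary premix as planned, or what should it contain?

At one oligo per 20 kilobases, the paint is sparse, so the number of dyes at each target matters. PCR produces two strands, each carrying one primer-derived Cy3, and both can hybridize because the chromosome is denatured too. The planned secondaries, however, recognize only the designed strand. It can carry five dyes, while its complement, whose flanks have the opposite sequences, carries one. The ceiling is six per target site.

Redirecting one secondary to the other strand would give three dyes on each and gain nothing. Covering both flanks of both strands would raise the ceiling to ten, but requires four secondaries that form two complementary pairs. Would they simply consume one another?

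They would certainly pair in the premix, but the complete mixture is denatured with the probe present. On cooling, a secondary can meet either its free complement or a probe flank bearing essentially the same sequence, and the two duplexes have similar stability. Many secondaries will be wasted on each other, yet the flanks compete for partners throughout and should acquire a substantial share. If one member of a pair is in surplus, it will cover its own flank at the other's expense, moving the result back towards six dyes.

This argument requires secondaries to outnumber probe strands, which also reanneal through their common flanks. One microlitre at 10 µM supplies 10 picomoles, compared with about 1.4 picomoles in 100 ng of the 112-base-pair product, but the actual probe concentration is unstated. Extra labelled oligo may also raise background, which slides receiving secondaries without probe will reveal.

The planned premix should work, but probably falls short of the brightest signal. The possible gain is at most about 1.7-fold, and confidence in achieving much of it is only moderate. The group should use all four secondaries in equal amounts, each in excess over probe, and compare this once with the original pair on the normal line before screening.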